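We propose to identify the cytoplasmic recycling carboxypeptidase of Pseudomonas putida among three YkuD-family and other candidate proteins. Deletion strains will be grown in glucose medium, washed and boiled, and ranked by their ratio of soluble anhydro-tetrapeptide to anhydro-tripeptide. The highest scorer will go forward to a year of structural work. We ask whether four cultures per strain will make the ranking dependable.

Review: The ranking scores one processing step using material shed by an earlier one. Whatever alters the supply can alter that score, and replication only measures the alteration more precisely.

The supply here is the wall. In Acinetobacter baumannii, losing a periplasmic L,D-transpeptidase pushes turnover fragments toward tetrapeptide with cytoplasmic trimming intact. I suspect the same could happen in P. putida, sending the wrong protein to crystallisation.

Because either enzyme's loss could raise the ratio, keep four cultures but broaden the measurements. Look for accumulating UDP-MurNAc-tetrapeptide, which supports a carboxypeptidase defect, although its absence is inconclusive if this organism's Mpl ligase rejects tetrapeptides. Examine digested sacculi for lost 3-3 links and tripeptide stems, remembering that redundant transpeptidases could mask this. Before committing the year, compare the leading mutant and its parent with AmpG-mediated import removed. Their anhydro-tetrapeptide difference should disappear if the enzyme is cytoplasmic.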